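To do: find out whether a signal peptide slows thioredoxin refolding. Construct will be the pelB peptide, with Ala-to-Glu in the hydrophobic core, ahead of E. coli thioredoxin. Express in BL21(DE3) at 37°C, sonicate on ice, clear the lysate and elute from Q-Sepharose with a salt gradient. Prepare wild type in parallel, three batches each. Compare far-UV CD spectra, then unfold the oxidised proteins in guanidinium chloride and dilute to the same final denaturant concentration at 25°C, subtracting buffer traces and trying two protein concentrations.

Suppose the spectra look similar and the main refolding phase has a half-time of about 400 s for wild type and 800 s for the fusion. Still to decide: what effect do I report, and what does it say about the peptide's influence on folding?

My first question is whether the purified fusion still carries its peptide, since pelB normally directs export and is removed by signal peptidase. But that enzyme acts on the periplasmic side of the membrane, and putting glutamate into the hydrophobic core should strongly impair delivery there. Other proteases could trim an exposed tail, and similar CD spectra wouldn't reveal that. Still, complete removal would leave essentially wild-type thioredoxin, which should refold in about 400 s. Partial removal would mix in that faster species and shrink the difference. Cleavage therefore can't readily explain a doubling, and an intact mass would confirm the construct easily.

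Next I wonder whether the hydrophobic tail causes transient aggregation, with escape from aggregates masquerading as slow folding. The added charge makes that less likely, and my two protein concentrations test it. Aggregation sufficient to double the half-time should make the rate or amplitude depend noticeably on concentration. Nothing given suggests that, and oxidation state, temperature and final denaturant are matched.

I also need to consider what this phase represents. Hundreds of seconds is reasonable for oxidised thioredoxin, whose slow refolding is largely governed by formation of the native cis bond at Pro76. The peptide might affect that step or the stability of the intermediates coupled to it. This limits how specifically I can describe the mechanism, but the delay in reaching the native state is still real.

Provided the two concentrations agree, I'd report that the mutant pelB peptide slows the main refolding phase about twofold. For first-order kinetics, the rate constant falls from about 1.7 × 10⁻³ to 0.87 × 10⁻³ s⁻¹, equivalent to an apparent barrier increase of roughly 0.4 kcal/mol at 25°C. I'd conclude that this peptide modestly retards refolding under these conditions, without detectably changing the final secondary structure.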